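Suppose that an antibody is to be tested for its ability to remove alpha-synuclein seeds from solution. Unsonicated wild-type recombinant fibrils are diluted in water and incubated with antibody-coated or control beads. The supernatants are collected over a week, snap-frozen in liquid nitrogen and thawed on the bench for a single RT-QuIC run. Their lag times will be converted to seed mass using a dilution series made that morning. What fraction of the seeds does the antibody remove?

The supernatants will have been frozen, whereas the standard dilutions will not. In at least one RT-QuIC assay, a single freeze and thaw markedly shortens the lag of such fibrils in water, so a fresh curve overstates their mass. Dilute seeds shift most. A well-depleted supernatant is therefore especially exposed, and the antibody can look weaker than it is. Neither subtracting a fixed time nor dividing by the bead control can be trusted to cancel an error that varies with concentration.

Give standards and supernatants the same diluent and the same freezing history. Plot the standards' lags against log concentration, interpolate each supernatant, and calculate depletion as 1 − (seed remaining with antibody beads / seed remaining with control beads).

To learn whether fresh and frozen material can be combined, divide standards at 50 pM and 50 nM final and freeze half of each once. Keep tubes, mixing and time spent liquid alike, and run triplicates together with unseeded wells. A gap exceeding the replicate spread, confirmed on another day, rules out combining them.

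For this antibody, schedule all the bead incubations on the day of the run and read the unfrozen supernatants against fresh standards.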